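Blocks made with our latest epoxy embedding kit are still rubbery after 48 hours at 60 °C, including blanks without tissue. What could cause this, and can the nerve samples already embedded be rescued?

Rubbery blanks point to the resin mix, most likely old, omitted or insufficient accelerator. Next come wrong proportions or poor mixing, moisture-damaged hardener, and a cool oven.

- Check the oven with a separate thermometer.
- Recalculate the recipe for the new resin's epoxide equivalent weight.
- Cure thoroughly mixed blanks comparing the kit's accelerator with a fresh bottle, typically 1.5 to 2% DMP-30 or 2.5 to 3% BDMA. If both fail, replace the hardeners or kit.

The nerves can often be rescued. Try another 24 to 48 hours at 60 to 70 °C. If they stay soft, trim away excess resin, soak in several changes of propylene oxide in the hood, reinfiltrate gradually with proven resin, and cure again. Try your least valuable sample first, since partly cured resin can swell and damage myelin.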